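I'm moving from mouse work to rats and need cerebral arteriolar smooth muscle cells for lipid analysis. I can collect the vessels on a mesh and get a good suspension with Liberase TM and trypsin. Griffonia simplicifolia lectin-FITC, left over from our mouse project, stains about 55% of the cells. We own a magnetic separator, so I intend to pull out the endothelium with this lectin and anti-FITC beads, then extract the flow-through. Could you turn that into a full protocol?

That scheme would probably discard the cells you want. In rat brain arterioles dissociated with those enzymes, the lectin can label smooth muscle while leaving CD31-positive endothelium unlabelled, and your 55% fits that pattern. The evidence is limited and labs disagree, so let the pilot in step 3 decide which fraction you keep.

1. Strip the meninges, remove myelin and pass gently digested cortex through a 10 µm mesh.
2. Dissociate the retained arterioles with Liberase TM and trypsin. Keep the filtrate out, since it carries capillary pericytes and parenchymal cells.
3. Stain a small sample with lectin-FITC and anti-CD31-PE. Proceed if they mark separate populations. If many cells carry both, you cannot rely on lectin alone to identify muscle.
4. Include anti-CD11b to recognise microglia and perivascular macrophages, using a third fluorophore so that CD31 gives a separate endothelial count.
5. Estimate the available smooth muscle percentage by dividing lectin-positive cells lacking both CD31 and CD11b by all live single cells and multiplying by 100.
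6. Label the main suspension with PE antibodies against both CD31 and CD11b, and deplete with anti-PE beads. Save the removed cells for comparison.
7. Capture lectin-FITC-labelled cells from the remainder with anti-FITC beads. Keep this bound fraction for your lipids.
8. Run a little through the cytometer, aiming for roughly nine in ten cells or better to be FITC-positive.
9. Compare it with whole cortex and the PE-positive fraction by quantitative RT-PCR. Look for enriched Acta2 and Myh11, with depleted endothelial, myeloid, glial and neuronal markers. FITC purity alone does not establish identity.

Mark the tubes as presumptive smooth muscle until that last check passes. It is unsettled whether species, digestion or reagent explains the binding, so repeat the pilot whenever you change lectin product, enzymes or disease model.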